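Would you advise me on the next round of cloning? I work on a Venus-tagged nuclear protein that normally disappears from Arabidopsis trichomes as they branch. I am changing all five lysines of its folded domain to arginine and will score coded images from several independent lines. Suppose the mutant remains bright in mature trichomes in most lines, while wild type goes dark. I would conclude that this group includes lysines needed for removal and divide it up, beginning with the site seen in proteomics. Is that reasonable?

Your five-site mutant persists, and that makes the reading straightforward. Trouble arises when a block is depleted normally and its domain gets excluded: in Arabidopsis female spore mother cells, a large folded-domain block in H1.1-RFP hides a substitution that causes persistence alone. Whatever produces that masking, it has not hidden your effect, because you can see the stabilization.

Go ahead and subdivide. Make one construct with only the proteomics site changed and another with the other four changed, and score them beside wild type as planned.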